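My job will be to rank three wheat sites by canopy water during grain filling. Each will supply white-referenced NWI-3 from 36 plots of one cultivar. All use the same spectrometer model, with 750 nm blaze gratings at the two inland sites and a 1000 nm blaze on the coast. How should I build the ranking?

One group gets its own hardware, I notice. Whatever all its replicates share can move their mean without enlarging their error. I'm reminded of aging rates that look certain in one mouse cohort and shift in another, probably partly through husbandry. My plots are the mice, and the coastal site could land first or last because of its grating. I can't tell which.

Different optics can offset 970 nm indices even with a white panel, so I'll bring the units together first. We'll read the same wet and dry plots simultaneously, matching height, view, panel and smoothing. I'll move the coastal values onto an inland unit's scale using the mean difference, or Deming regression if it trends, and check on reserved plots. I'll rank only sites separated by more than the combined calibration and sampling uncertainty.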